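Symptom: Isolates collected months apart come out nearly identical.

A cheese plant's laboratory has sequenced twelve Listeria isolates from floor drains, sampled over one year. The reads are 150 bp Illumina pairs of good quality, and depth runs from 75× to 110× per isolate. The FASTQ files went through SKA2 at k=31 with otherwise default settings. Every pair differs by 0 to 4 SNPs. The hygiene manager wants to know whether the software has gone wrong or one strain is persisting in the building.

Likely cause: The isolates really are closely related.

What to rule out: SKA2 can make isolates look too similar when it is given shallow reads, especially below about 30×. By default it discards k-mers seen fewer than five times, and at low depth many true k-mers fall under that count, taking their SNPs with them. Such data need a threshold chosen with `ska cov`.

Here, however, the shallowest isolate has 75× depth. Its k-mer coverage before quality filtering is up to 75 × (150−31+1)/150 = 60. With good reads, true k-mers will clear a count of five comfortably, so the filter is removing errors as intended.

Action: Keep the defaults and accept the distances. There is no reason to rebuild with a lower count. Report the depth and settings, with the usual note that split k-mers miss SNPs in repeats or within 15 bases of another variant at this k. Tell the manager that the result is consistent with a persistent strain, and proceed to look for its source.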